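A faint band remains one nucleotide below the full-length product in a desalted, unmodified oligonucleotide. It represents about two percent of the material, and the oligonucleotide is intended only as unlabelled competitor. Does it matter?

No, it doesn't matter, and you can use the oligonucleotide as it is. That band is almost certainly the usual n minus one material from synthesis, which desalting doesn't remove, and two percent is a good result for an unpurified preparation.

The shorter material is a mixture of molecules missing one nucleotide at different positions, so many will still compete normally. Even if none did, a nominal 100-fold excess would become 98-fold, a difference smaller than the uncertainty in your pipetting or concentration measurement. Being unlabelled, it also won't appear in a readout that detects only your probe.

Measure the concentration by absorbance at 260 nm, using the supplier's extinction coefficient. If you need a duplex, mix equimolar strands in 10 mM Tris, 1 mM EDTA and 50 mM NaCl, heat to 95 °C for a few minutes and cool slowly. For a typical binding assay, try 10-, 50- and 200-fold molar excess over probe, alongside a reaction without competitor and one with a mutated or unrelated competitor. Mix competitor and probe before adding the protein, since a slowly dissociating complex can otherwise make a good competitor look ineffective.

Purification would become worthwhile if you later labelled this oligonucleotide for footprinting or cleavage mapping, where length variants can put shadow bands on the gel.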